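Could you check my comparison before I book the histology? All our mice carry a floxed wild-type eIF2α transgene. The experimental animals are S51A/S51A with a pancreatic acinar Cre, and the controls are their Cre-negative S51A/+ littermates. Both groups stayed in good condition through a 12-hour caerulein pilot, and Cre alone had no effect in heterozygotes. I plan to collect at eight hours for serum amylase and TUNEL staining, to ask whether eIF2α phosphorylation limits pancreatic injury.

Injury differences in this design arise because Cre removes the acinar cells' only source of phosphorylatable eIF2α, while the controls keep theirs. The gap can shrink misleadingly when controls are themselves mutant homozygotes, relying on a transgene that supports health but falls short under stress. Your controls are S51A/+, so they have an endogenous wild-type allele and that concern does not apply.

Go ahead with the eight-hour collection, which your pilot covers. Include saline-treated mice of both genotypes, score the sections blind, and compare amylase and TUNEL counts as planned.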